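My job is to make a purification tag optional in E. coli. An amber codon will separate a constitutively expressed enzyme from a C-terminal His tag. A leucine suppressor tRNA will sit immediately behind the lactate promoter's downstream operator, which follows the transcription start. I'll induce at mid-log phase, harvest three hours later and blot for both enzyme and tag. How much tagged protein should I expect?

Before estimating readthrough, I should trace the suppressor transcript from its first base. It starts with sequence chosen for binding a regulator, and only then reaches the useful RNA. Designs like this leave the host to restore an end that function depends on, using machinery that evolved for other precursors. That may or may not succeed.

Here the machinery is RNase P and the unwanted sequence is the operator. I couldn't deduce the outcome from first principles, and its explanation remains open, but this extension is known to be capable of silencing a leucine suppressor. I therefore expect plenty of enzyme and little or no tag, whether I induce or not. I could easily mistake that for proteolysis of the tag.

To obtain tagged protein, I'll have the operator cut away by a hammerhead ribozyme, which recovers suppression with this promoter. The transcript will run operator, ribozyme, mature tRNA, processable trailer, terminator. Cleavage has to land immediately before the tRNA's first nucleotide, so I'll use scarless assembly and match the ribozyme's 5′ arm to pair with the tRNA's opening bases. I'll measure the tagged fraction from that construct, with uninduced cells and the direct fusion in neighbouring lanes.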